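An enzymologist would naturally assume that a protein made in E. coli arrives free of phosphate. From today's reading, it can already carry some, probably put there by the bacterium. A gel that separates phosphorylated forms can't tell old phosphate from new, so the added kinase gets too much credit. What I take from this is that a standard host sets its own starting point, which has to be measured.

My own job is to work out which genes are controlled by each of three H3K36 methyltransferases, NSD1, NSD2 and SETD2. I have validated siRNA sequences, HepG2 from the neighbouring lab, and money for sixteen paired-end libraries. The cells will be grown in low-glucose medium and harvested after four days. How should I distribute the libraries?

I too would be interpreting a change from a starting state that I've only assumed, so anything odd about the stock would be booked to my treatment. The cell line is my bacterial host, and the siRNA is my kinase. But the substrate brings something extra, which can be stripped off, whereas HepG2 is known to have hardly any NSD1 mRNA, around a hundredth of TBP or less. An NSD1 arm would probably give me off-target changes to mislabel as regulated genes, and no baseline subtraction would rescue it.

I'll allocate nothing until I've tested all three targets in this stock by RT-qPCR and western blot, alongside cells known to express them. Low RNA doesn't prove that protein is absent, so NSD1 stays if a band of the right size disappears on knockdown. If it is undetectable and the other two pass, I'll run four replicates each of non-targeting control, NSD2, SETD2 and their double knockdown, with total siRNA held constant.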